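Dear colleague,

Whatever a model is forbidden to describe tends to turn up in the numbers it is allowed to change.

Brain imagers meet this when they relate prefrontal activity to the value of a chosen option. Confidence rises with value and tracks the same activity. Leaving it out amounts to fixing its effect at zero, and value can then collect its share.

Enzymologists may meet it when they read a polymerase's affinity from the midpoint of a rate curve. During slow mismatch extension, a beautiful hyperbola can understate affinity, possibly because it omits a second nucleotide that accelerates incorporation. In neither field does the fit announce what is missing. That brings me to your proposal.

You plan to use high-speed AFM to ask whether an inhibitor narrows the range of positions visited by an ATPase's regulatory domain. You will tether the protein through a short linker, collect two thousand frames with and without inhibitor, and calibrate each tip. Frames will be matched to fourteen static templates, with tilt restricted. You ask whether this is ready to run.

Your model forbids the subject to move while its picture is taken, so any movement must be booked under another heading. Rocking between scan lines is your unmeasured confidence, or your possible second nucleotide, and domain position is your value effect or midpoint. Ragged outlines can select wrong conformations despite your care over tip and tilt. Both distributions could broaden, hiding a real narrowing, and an inhibitor that merely steadied the particle might seem to lock the domain.

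Please change the analysis first. Unlike confidence, the motion can't simply be recorded and added as a regressor, so simulate it. Render images line by line with pose jitter, using standard deviations of 0.9 nm laterally, 2.5° in tilt and 5° in-plane, capped at 1.2 nm, 5° and 10°. Widen these to cover the more ragged condition, and train a classifier and denoiser on at least a million distorted images paired with clean ones. Experimental support is still thin, so test on held-out trajectories and compare populations with independent evidence. For each real frame, assign the state first, then orient that state's central structure against the denoised image.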